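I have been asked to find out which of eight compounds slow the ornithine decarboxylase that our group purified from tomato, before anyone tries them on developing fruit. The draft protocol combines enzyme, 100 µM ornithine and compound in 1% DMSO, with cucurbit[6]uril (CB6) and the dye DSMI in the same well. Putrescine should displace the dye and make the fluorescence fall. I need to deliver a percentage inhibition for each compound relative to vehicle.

What else in that well could occupy CB6? DMSO binds it weakly, but 1% is 140 mM, set against micromolar dye. The surviving signal is roughly 1/(1 + DMSO%/0.056), so I would start with about a twentieth. Dividing by an equally dark vehicle control would recover nothing.

I need about 0.005% DMSO or less when I read the plate. That figure is thinly supported, so I will titrate the solvent against the complex, with and without saturating putrescine, and against dye alone.

Any compound that dissolves in water can stay in the continuous assay. For the others, I will leave the reporter out of the reaction, transfer timed aliquots into it and read promptly. The dilution must be at least 1/0.005, or 200-fold.

That leaves at most 0.5 µM putrescine, and less at early times. Standards with matching ornithine and solvent will tell me whether I can see it. Adding substrate could help, but would make competitive inhibitors look weaker. I will also read each compound without enzyme, in case it displaces DSMI itself.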